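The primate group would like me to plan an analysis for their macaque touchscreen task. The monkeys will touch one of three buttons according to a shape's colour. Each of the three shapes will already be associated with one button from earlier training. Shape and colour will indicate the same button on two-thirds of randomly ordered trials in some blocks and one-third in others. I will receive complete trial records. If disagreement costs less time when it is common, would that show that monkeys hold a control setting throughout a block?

With only three shapes, I need to think about what each one demanded last time. In first blocks of human three-colour keypress Stroop, adjusting for whether a word's last occurrence required the current response removes the block effect, while previous-trial congruency removes roughly half. Even there labs obtain different results, and I cannot assume the size carries over to trained monkeys. But if they also gain from matches, this schedule would imitate control.

So I will check. Before filtering, I will find each shape's last appearance within animal and block, at any lag, and code `match` as +0.5 for the same required button and −0.5 otherwise. I will drop first appearances and trials with current, previous or last-appearance errors. Then I will fit `congruency * block_type` with and without `match` on identical trials, add response repetition, and separate lags of 1, 2, and 3 or more.

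If the interaction is tightly estimated near zero, I will report that recent shape history can account for it. If some remains, I will first propose diagnostic shapes with equal congruency proportions across blocks.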